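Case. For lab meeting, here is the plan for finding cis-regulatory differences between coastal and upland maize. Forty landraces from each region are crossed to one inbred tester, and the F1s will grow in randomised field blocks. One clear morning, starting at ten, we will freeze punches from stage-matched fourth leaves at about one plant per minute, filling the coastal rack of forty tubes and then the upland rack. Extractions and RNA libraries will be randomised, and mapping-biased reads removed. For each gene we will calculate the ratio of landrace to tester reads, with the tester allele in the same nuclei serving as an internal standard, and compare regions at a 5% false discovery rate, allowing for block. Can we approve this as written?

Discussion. Let's start from what ends up in the table, which is landrace reads over tester reads for one gene in one plant. For a regional difference in that ratio to mean a difference in cis regulation, nothing else that separates the two groups can move one allele relative to the other.

The reads have to map fairly, and one region could be more diverged from the tester, but you are removing the biased reads. Extraction and library effects are randomised, so they should mostly add noise. Field position and leaf stage are covered too. That takes us back to the RNA present at freezing, and here the groups do differ. Coastal plants are frozen from 10:00 to 10:40 and upland plants from 10:40 to 11:20, while light, leaf temperature and the circadian clock are all advancing.

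Does the tester allele take care of that? It does if the passing morning multiplies both alleles' output by the same factor. But suppose the tester carries a promoter variant that responds weakly to rising light, while landraces from both regions share the responsive version. The ratio could be one at 10:20 and 1.3 at 11:00 with no coastal versus upland difference at all. Because every cross shares that tester, the shift would repeat across plants, and forty per region would help make it significant.

I wondered whether forty minutes is too short to matter. For most genes it probably is, but light and heat responsive transcripts can change within tens of minutes, and those are just the genes you would be tempted to read as upland adaptation. The false discovery rate would not protect you, since the ratios really would differ. Nor would the block term, and fitting time afterwards would be a weak rescue because the two collection windows never overlap.

I can't say how many genes would be affected, but I am confident the risk is worth removing. Approve it with one change: collect block by block in coastal and upland pairs, randomising which member is frozen first.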